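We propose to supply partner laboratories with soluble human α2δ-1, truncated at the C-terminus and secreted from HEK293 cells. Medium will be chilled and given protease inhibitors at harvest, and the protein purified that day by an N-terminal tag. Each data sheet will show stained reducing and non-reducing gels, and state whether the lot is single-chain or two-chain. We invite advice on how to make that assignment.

Degradation during purification is the customary objection, and the cold, rapid handling with inhibitors answers it reasonably. What I notice is that a statement about chain composition will sit beside a pair of band positions, from which it will be tempting to derive it. Gels compare rates of travel, and a protein treated in two ways may travel at two rates with essentially the same mass. Here any gain in speed with reductant would be put down to release of δ, and partners could receive precursor labelled as two-chain protein.

For this construct the danger is real. Mostly uncleaved material runs about 20 kDa lower once reduced, an unexplained shift that imitates processing in both direction and size.

I recommend basing the assignment on whether the reduced main species still has its C-terminus and its full mass. Use a δ-specific antibody for the first question, as the N-terminal tag can't answer it. For the second, reduce with 10 mM DTT overnight at 4 °C, desalt, and run linear-mode MALDI-TOF in sinapinic acid alongside unreduced protein. Label the lot "mostly single-chain" if δ signal stays mainly in the large band and the masses agree to about 0.1 kDa. Should the tests disagree, repeat with denaturant, because incomplete reduction can conceal cleavage.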